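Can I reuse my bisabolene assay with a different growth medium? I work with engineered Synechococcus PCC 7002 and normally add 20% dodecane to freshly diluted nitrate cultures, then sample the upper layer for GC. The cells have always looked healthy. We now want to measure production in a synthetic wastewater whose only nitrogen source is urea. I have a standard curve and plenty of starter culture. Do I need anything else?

Retest dodecane tolerance in the wastewater medium at your actual starting density. In Cyanothece PCC 7425, an overlay that is almost harmless on nitrate inhibits dilute cultures on urea, so your healthy nitrate flasks are no guarantee.

Prepare triplicate cultures that get dodecane at inoculation, after 72 hours or not at all. Run the same treatments on nitrate, using 2 mM nitrate per 1 mM urea. Within each medium, divide growth with solvent by growth without it. A low ratio points to the dodecane, while weak growth in the solvent-free flasks points to the medium.

Next, calculate bisabolene titer as (overlay concentration × remaining overlay volume + amount already sampled) ÷ culture volume, and use the timing that maximizes it. Sensitive cultures can yield more after a wait, because they probably make little while dilute and an early setback depresses later output. If both timings inhibit growth, try adding the solvent later or starting denser.

This advice comes from a single strain and may not apply to yours. If immediate addition leaves growth intact, keep your routine.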